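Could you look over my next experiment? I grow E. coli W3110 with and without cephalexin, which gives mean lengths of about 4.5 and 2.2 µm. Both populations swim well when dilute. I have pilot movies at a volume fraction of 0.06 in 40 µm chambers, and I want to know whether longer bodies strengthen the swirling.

Check stickiness first. Cephalexin elongation can strongly increase aggregation through Antigen 43, and clumps could pass for coordinated swimming. Dilute cells rarely meet, so their good motility cannot exclude this.

Inspect both populations for clumps at your highest density after your longest recording time. If Antigen 43 is causing clumping, use a Δflu mutant for both lengths. Confirm that the untreated mutant matches its parent in collective motion and chemotaxis, and that elongated mutants swim normally and stay dispersed. Then compare at equal volume fraction. Longer cells may actually swirl less.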